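Established stocks gain and lose functions over their history, and experiments get blamed for the consequences. The human line HGrC1 still makes an activator introduced to immortalize it. This drives doxycycline-inducible genes without doxycycline, so a perfectly good vector appears faulty from the moment it is introduced.

Some cultured fly cells probably have the opposite trouble, too little of a nuclear import factor. Clock proteins enter their nuclei slowly and incompletely, and a limitation of the subline passes for a feature of the clock.

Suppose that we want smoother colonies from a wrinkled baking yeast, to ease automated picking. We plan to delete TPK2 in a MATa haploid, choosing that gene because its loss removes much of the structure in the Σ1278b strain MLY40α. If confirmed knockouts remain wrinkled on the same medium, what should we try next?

Our expectation comes from a single laboratory host, which may have supplied part of the effect. MLY40α corresponds to the two cell lines, and most resembles the fly cells in lacking something. We could waste months treating the baking strain as the oddity.

MLY40α carries a RIM15 stop that barely affects colonies alone but strongly enhances TPK2 and MGA1 deletions. In its intact partner MLY41a, both are weak. Whether this explains the baking strain needs testing. Sequence its RIM15 and, if intact, compare wild type, each single deletion and the rim15 tpk2 double on day six on 0.5% glucose. Keep all four MATa, since mating type can independently affect complexity. If the interaction carries over, the double should lose more structure than both singles combined.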